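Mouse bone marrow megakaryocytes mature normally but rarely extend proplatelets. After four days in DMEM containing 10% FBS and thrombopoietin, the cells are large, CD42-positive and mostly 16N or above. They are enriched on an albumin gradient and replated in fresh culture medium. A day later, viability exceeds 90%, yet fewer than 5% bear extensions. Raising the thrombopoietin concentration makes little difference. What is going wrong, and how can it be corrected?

My best bet is the serum in your replating medium. Adult mouse marrow megakaryocytes often mature well in FBS yet extend poorly, unlike fetal liver cells. TPO drives maturation but isn't needed for extension, so adding more won't help.

1. Keep serum for maturation, but wash and replate in serum-free DMEM immediately after the gradient. This seems to hold cells in G1, when proplatelets form, and can work without hirudin. Results vary between labs, so test it as below. In serum, marrow cells usually need the thrombin inhibitor hirudin (100 U/ml), from the start of culture and at replating. You can also try another FBS lot, or serum-free StemPro-34 with 50 ng/ml TPO.
2. The surface may be unhelpful. Coat wells with fibrinogen (100 µg/ml, overnight at 4°C) and block with 1% BSA.
3. You may be missing the peak. Score at 6, 24 and 48 hours. Bare nuclei and beaded fragments mean you looked too late, though your viability makes too early more likely.
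4. Enrichment may be setting them back. Use warm solutions, wide-bore tips and spins of about 100 g.

To separate these, split one marrow with and without hirudin, then replate each half into serum-containing or serum-free medium, on plastic or fibrinogen, holding TPO constant. Keep an unenriched well to test handling. Check viability and absolute counts, since losing round cells inflates the percentage, and confirm any gain in two more preps. Reaching 15 to 30% would be respectable.

If everything stays low, put 0.5 mm slices of fresh marrow in Tyrode's buffer with 5% mouse serum at 37°C. Megakaryocytes at the edges normally extend within six hours, giving you an assay that bypasses culture.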